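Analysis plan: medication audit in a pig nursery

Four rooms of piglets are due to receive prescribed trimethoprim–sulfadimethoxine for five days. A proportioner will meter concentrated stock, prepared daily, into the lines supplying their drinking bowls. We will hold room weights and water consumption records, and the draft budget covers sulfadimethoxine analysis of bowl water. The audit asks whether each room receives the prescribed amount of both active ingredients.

The budget will be extended to cover trimethoprim. In lambs' drinking water, pumped concentrate can lose most of this ingredient while sulfadimethoxine stays near target, so a figure derived from the label could pass a badly underdosed room. The evidence comes from a single product and installation, which makes this something to check for in a nursery. Trimethoprim probably precipitates, though it may instead bind to lines or biofilm.

We will collect water from several bowls per room before each stock change and at 1, 4, 8 and 12 hours after it. Each drug will be assayed and compared with its own target. Daily dose will be the sum of measured concentration multiplied by intake for each interval, divided by total piglet weight. A missing assay will be entered as not determined.

Sulfadimethoxine alone is a workable option for weaned lambs, whose blood receives little oral trimethoprim, but we will not assume that reasoning holds for pigs. Weaker stock or line cleaning would be unproven remedies requiring fresh samples. A room will pass only when measured intakes of both drugs meet the prescription.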